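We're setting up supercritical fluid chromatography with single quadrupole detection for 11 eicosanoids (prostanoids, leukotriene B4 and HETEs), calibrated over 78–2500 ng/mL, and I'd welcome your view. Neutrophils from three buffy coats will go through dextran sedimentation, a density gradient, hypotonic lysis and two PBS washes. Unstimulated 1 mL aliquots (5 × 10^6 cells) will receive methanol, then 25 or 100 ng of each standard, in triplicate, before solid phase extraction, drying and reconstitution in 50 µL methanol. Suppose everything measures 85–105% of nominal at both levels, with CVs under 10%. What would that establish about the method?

Complete recovery of 25 or 100 ng into 50 µL gives 500 or 2000 ng/mL, so both spikes fall within the calibration range. The lowest calibrator corresponds to 3.9 ng per aliquot.

One possible bias is that neutrophils make eicosanoids, particularly leukotriene B4 and 5-HETE, while contaminating platelets can supply thromboxane B2 and 12-HETE. Adding ten percentage points to recovery would require 2.5 ng per aliquot at the low spike and 10 ng at the high one. Deliberately stimulated cells can reach those amounts, but washed, unstimulated cells should, as a rough estimate, contribute well under a nanogram. Eicosanoids are made on demand, the washes remove most of what is released during isolation, and methanol stops synthesis before spiking. A fixed background would also inflate the low-level percentage four times as much as the high one, so it could not conceal poor recovery at both. An unspiked extract would document the background, but is unlikely to change the interpretation.

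A second consideration is that agreement with nominal combines extraction yield with ionisation effects. Substantial losses would need to be offset by similar enhancement across all 11 compounds, which is unlikely. If internal standards are used, however, the figures represent corrected accuracy, and measuring absolute yield would require comparison with post-extraction spikes.

The results would establish that the whole procedure measures these 11 eicosanoids with acceptable accuracy and repeatability in this neutrophil matrix, across three preparations, at 25 and 100 ng per 5 × 10^6 cells. That is a sound spike-recovery validation and supports moving on to stimulated cells producing comparable amounts. It does not extend to accuracy near the lowest calibrator or to resting concentrations, which will probably fall below the range.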